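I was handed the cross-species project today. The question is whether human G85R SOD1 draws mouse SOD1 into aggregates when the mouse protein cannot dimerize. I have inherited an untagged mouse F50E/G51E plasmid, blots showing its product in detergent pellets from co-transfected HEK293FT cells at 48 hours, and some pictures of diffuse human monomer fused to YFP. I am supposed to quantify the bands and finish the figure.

What would I see if G85R did nothing? I would probably still see a strong band. Untagged F50E/G51E, mouse or human, reaches roughly the insolubility of the ALS mutant A4V after two days of overexpression in this line. Near-native folding after purification does not protect against that, so counting the whole band would inflate recruitment.

The pictures cannot rescue me. Human fusions look soluble even though the untagged protein pellets, and mouse fusions make inclusions by themselves.

I therefore need fresh plates of mouse monomer alone, monomer with G85R, wild type and A4V. I will hold monomer expression and extraction constant, harvest at 24 and 48 hours, and calculate pellet signal over supernatant signal. If the monomer alone is well above wild type, I will report the ratios side by side. Subtracting would assume that G85R leaves the background unchanged, which I cannot know.

I could try less plasmid, though that is an unproven remedy and needs its own baseline. Even a clear shift will show only influence, so my legend must not claim shared aggregates.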